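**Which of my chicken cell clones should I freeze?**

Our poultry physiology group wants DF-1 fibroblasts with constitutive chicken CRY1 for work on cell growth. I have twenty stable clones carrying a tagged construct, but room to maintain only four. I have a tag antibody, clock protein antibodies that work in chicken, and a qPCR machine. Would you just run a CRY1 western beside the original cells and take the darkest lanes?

**Best answer**

That could throw away the clones you need. Do not demand extra total CRY1, even as a quick way to shorten the list.

CRY1 blocks CLOCK-BMAL1, which drives both the cell's own CRY1 gene and the PER proteins that help CRY1 survive. With continuous expression, you can have ten times the message and stronger target repression, yet a paler lane than the original cells. This feedback can operate without visible rhythms.

Grow everything in one format, since suspension alone can reduce CRY1, and include empty-vector cells if possible. Then work through these steps.

1. Use the tag antibody to find clones making the complete protein. A barely visible band passes.
2. Probe equally loaded lanes for CRY1, separating the upper tagged band from the native one. Choose exposures suitable for weak signals, and record both bands and their sum. Loss of native signal is encouraging.
3. Run qPCR on every tag-positive clone for a direct CLOCK-BMAL1 target. This is the deciding test. DBP is the mammalian standard, and PER2 or PER3 is a sensible candidate to validate in chicken. Relative expression is 2^(−ΔΔCt), where ΔΔCt is target Ct minus reference Ct in the clone, less the same difference in controls. Avoid GAPDH, as CRY can suppress glycolytic genes.
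4. See whether PER proteins go down and BMAL1 goes up.
5. Freeze the four with the most convincing repeatable repression and matching loop changes, using scatter among control replicates to set the cutoff. Drop tag-negative or unresponsive clones, and do not choose by growth, since that is your outcome.

For pale lanes, test total CRY1 mRNA to exclude silencing and check whether the tag interferes with antibody binding. The decrease rests on slender mammalian evidence, with an unproven mechanism and no typical size, so good clones may also have dark lanes. Look for agreement between independent clones, and claim only increased activity unless you measure increased abundance too.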